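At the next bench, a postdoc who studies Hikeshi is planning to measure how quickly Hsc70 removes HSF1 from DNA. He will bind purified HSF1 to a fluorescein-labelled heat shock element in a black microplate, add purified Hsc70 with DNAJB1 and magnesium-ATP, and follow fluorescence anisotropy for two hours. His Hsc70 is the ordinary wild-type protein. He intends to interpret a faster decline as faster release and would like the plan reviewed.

Establishing the anisotropy of free probe and of HSF1-bound probe comes first, because every trace will be interpreted between those limits.

His choice of protein is sound. A nuclear localization signal becomes necessary when EGFP-Hsc70 is tested in unstressed Hikeshi-deficient HeLa cells, where the untargeted fusion boosts an HSF1 luciferase reporter and the targeted one suppresses it. This plate holds only purified components. Hsc70 has direct access to HSF1, and the signal depends on how fast the DNA tumbles, with no reporter enzyme involved.

He should let binding reach a plateau, then add several Hsc70 concentrations while keeping DNAJB1, ATP, buffer and temperature constant. Wells without Hsc70 will show drift, wells without ATP will test nucleotide dependence, and chaperones with probe alone will reveal any direct effect on the DNA or dye. Provided total fluorescence stays steady, the bound fraction is (reading − free value) divided by (fully bound value − free value).

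He should proceed with wild-type Hsc70 and take a dose-dependent acceleration beyond those controls as faster removal of HSF1.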